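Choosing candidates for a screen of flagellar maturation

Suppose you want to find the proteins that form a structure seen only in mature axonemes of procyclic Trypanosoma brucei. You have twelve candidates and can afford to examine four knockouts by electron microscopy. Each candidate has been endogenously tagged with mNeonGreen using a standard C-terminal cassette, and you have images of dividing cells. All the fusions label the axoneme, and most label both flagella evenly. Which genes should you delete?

Most people would begin by discarding the evenly distributed candidates, reasoning that a component of a mature structure must be scarce in a growing flagellum. That filter could remove the very genes you want. C-terminal tagging can abolish a late protein's bias towards the old flagellum without disturbing its axonemal location. The cause may be loss of the native 3′ untranslated region (UTR), an important regulator of expression, or interference with binding partners. An even signal therefore tells you only about that fusion.

Build the shortlist as follows.

1. Record which UTR each existing construct replaces, and mark the evenly distributed candidates as undecided.
2. Tag the candidates at the N terminus in separate lines, preserving the native 3′ UTR. This step matters most. Keep mNeonGreen, because a slowly maturing fluorophore can make an early protein seem late.
3. Image cells with two kinetoplasts and one nucleus, taking the posterior flagellum as the new one.
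4. Subtract background and calculate R = (new intensity ÷ new length) ÷ (old intensity ÷ old length). Treat lines with barely detectable signal as uninformative.
5. Plot R against new flagellum length for each construct.
6. Prioritise candidates with R well below one, including those that show this only with the N-terminal tag. Demote a candidate when both tags give R near one. Look into any enrichment in the new flagellum separately.
7. Where the tags conflict, stain wild-type cells with a specific antibody if you can. N-terminal tagging usually replaces the 5′ UTR and can also alter behaviour.

The evidence for this masking is qualitative and limited to two related proteins of the ponticuli, which are bridges inside mature doublet microtubules. You cannot predict how many of your candidates are affected, but the second set of lines lets you check before committing to the knockouts.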